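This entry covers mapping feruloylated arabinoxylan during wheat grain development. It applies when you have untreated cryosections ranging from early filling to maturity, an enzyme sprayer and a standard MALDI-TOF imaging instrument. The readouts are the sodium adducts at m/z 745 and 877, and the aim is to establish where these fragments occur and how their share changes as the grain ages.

The natural first choice is xylanase alone, but young grain then yields plentiful acetylated fragments whose M+2 isotopes masquerade as ferulate.

1. Combine the xylanase with acetylxylan esterase, preferably at all stages, to eliminate those fragments.
2. Test the esterase on a feruloylated standard and avoid alkali, because ferulate esters must survive.
3. Increase the dose until the youngest tissue loses its 42 Da ladders, since even leftovers interfere.
4. Trust maps when 745 and 877 persist without 743 and 875, because the latter pair supplies the overlapping isotopes.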